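A phospho-motif antibody is supposed to show where a kinase's target sequence has been phosphorylated. You find the one perfect Akt motif in your protein and mutate it, yet the band can remain. The antibody also sees partial motifs, which your shortlist excluded.

Now think of searching plant genes for short upstream reading frames that regulate translation. Candidates fused to the main coding sequence in other species look like annotation errors. But real regulators also produce fused variants, so a blanket ban removes them. Both searches recognise only the textbook specimen.

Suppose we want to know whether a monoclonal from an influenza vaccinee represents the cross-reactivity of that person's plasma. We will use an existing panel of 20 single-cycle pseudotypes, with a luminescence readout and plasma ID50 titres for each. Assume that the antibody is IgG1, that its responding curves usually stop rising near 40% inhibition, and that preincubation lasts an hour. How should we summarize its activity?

We are about to draw a boundary through responses of unusual shape. Put it where ordinary positives fall, and an entire class can land on the wrong side. Our partial curves are the partial motifs and the fused transcripts. Requiring 50% inhibition would label them inactive and make the antibody seem unrelated to the plasma.

With HIV-1, an antibody can plateau below half on most plasma-sensitive strains and still share the plasma's specificity. That evidence is narrow, and for influenza it gives us only a suspicion to test.

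So leave the plateau free when fitting, and try the concentration giving 20% absolute inhibition, IC20, across the panel. Require reproducible dose dependence. An irrelevant antibody should stay below the line and weak neutralizers should stay narrow; if noise crosses it, raise it. Only then compare with plasma. A shared specificity should give overlapping sensitive strains, with the lowest IC20 values where ID50 is highest.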